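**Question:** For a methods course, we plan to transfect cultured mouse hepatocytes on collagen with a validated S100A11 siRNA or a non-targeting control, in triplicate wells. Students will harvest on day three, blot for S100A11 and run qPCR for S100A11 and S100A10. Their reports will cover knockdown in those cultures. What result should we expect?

**Best answer:** You're using a relative's transcript to infer that the relative is spared. That can mislead when removing one protein eventually lowers another without touching its message. S100A10 can behave this way after a month or more of S100A11 knockdown in mouse liver, complicating conclusions about fat, fibrosis and tumors. Labs' findings there are mixed, so people doing long animal studies should blot it in their own livers.

That secondary loss, however, belongs to sustained knockdown in the animal. You're harvesting cultured hepatocytes after three days of siRNA, conditions under which S100A10 protein stays intact, and the students' conclusions stop at those cultures.

Expect lower S100A11 mRNA, a weaker S100A11 band and essentially unchanged S100A10 mRNA. Have them normalize to the non-targeting wells and read the result in the ordinary way.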